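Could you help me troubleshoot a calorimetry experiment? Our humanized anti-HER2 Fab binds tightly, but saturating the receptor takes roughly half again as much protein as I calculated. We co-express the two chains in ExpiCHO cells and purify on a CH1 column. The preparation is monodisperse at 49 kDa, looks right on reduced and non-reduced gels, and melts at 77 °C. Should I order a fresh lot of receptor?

Check the Fab's chain pairing first. Certain humanized heavy chains evade retention by BiP and leave CHO cells as disulfide-linked homodimers despite light-chain co-expression. Two Fd (VH-CH1) chains together match Fab in CH1 capture, size, gel pattern and melting temperature. They would add to your protein concentration, probably without binding any receptor.

Run non-reduced intact LC-MS against the predicted Fd–light, Fd–Fd and light–light masses, deducting 2 Da for each disulfide and including modifications. If Fd–Fd appears, separate the reduced chains and obtain a calibrated molar Fd:light ratio, R. For a mixture of just Fab and Fd dimer, the dimer fraction is (R−1)/(R+1). A ratio of 2 would mean one-third dimer, enough to explain your titration. An Fd-only transfection, purified the same way, can supply a reference.

If dimer is confirmed, try five times as much light-chain plasmid as Fd plasmid, then repeat both the mass measurement and the titration. If you find only Fd–light, go on to check receptor activity and both concentrations.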